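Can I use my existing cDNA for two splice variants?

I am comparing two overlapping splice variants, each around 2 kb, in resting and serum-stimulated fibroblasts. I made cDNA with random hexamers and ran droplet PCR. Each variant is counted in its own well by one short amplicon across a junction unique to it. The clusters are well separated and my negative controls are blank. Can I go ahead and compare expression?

A hasty verdict would wrongly discard your cDNA because hexamers copy transcripts in pieces. That matters when identifying a variant requires distant regions to share a droplet. Each of yours is identified by a single junction amplicon, so go ahead.

Take −ln(1 − positive fraction), divide by droplet volume, correct for dilution, and normalise to stable reference genes as usual. Report variant abundance without claiming that the molecules are intact. Labs get mixed results with reverse transcription, so check that your counts scale with RNA input.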